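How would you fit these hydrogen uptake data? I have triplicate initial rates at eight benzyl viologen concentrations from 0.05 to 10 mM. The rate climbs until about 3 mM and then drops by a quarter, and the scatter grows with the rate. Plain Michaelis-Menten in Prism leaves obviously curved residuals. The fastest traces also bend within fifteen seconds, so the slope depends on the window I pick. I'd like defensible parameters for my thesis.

I'd fit a substrate inhibition model, v = Vmax × S/(Km + S × (1 + S/Ki)), which is built into Prism. Sort out the slopes first, though, because underestimating the fastest rates could create the drop.

Fit the early part of each trace with an exponential or quadratic and take its slope at the moment of mixing, using the same rule throughout. Stay within your spectrophotometer's linear absorbance range. Better still, repeat the top four concentrations with five- to tenfold less enzyme. If the rate per milligram rises and the drop disappears, it was an artefact and Michaelis-Menten may suffice. Reduced benzyl viologen also dimerises and can precipitate, another reason to keep conversion low.

Fit the individual replicates with 1/Y² weighting if the standard deviation grows in proportion to the rate, or 1/Y if it grows more slowly. Start Vmax somewhat above your peak rate and Ki near 15 mM. Compare both models under identical weighting with the extra sum-of-squares F test, and inspect the weighted residuals.

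Report apparent parameters with 95% profile likelihood intervals, stating whether the triplicates were technical or independent. Ki will probably be loosely defined, so add points around 5, 7 and 15 mM if you can. If it stays unbounded, give a lower limit alongside Vmax/Km and the observed peak rate.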